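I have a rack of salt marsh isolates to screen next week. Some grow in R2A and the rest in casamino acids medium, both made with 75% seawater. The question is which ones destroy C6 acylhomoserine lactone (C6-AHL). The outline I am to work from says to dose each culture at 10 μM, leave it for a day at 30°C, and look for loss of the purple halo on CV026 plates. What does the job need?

Above all, I must get the cells out of their medium before they meet the signal. Both of these seawater media can wipe out the CV026 response in a day with nothing growing in them. If I follow the outline, I could get a blank well for every isolate and learn nothing about any of them.

I can still use the media for growth. Marine broth is tempting because it seems to support the assay, but most isolates from these two media won't grow in it. So my order of work will be as follows.

1. I'll grow each isolate for 24 hours in its usual medium.
2. I'll make one batch of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL, enough for samples and controls.
3. I'll pellet each culture, take off the medium, and resuspend the cells in 0.5 mL of that batch.
4. I'll put another 0.5 mL in a tube without cells and handle it exactly like the others.
5. I'll shake everything overnight at 30°C, spin again, and load the supernatants on CV026.
6. Once the color develops, I'll look at the control before anything else. It has to show a strong halo, or a blank sample well tells me nothing.

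Do I need to know why the media do this? Alkalinity might inactivate the AHL, or the media might hold back the biosensor's growth or pigment, but neither idea has been tested. Taking the medium away helps in both cases, so I needn't settle it.

The PBS route does find authentic degraders, though I have no head-to-head comparison with dosing cultures. I'll record negatives as "not detected," since enzymes already secreted leave with the medium.

If the control is faint or blank, I'll check the stock, buffer and biosensor and start over. If it is strong, every isolate that loses its halo goes on my list for confirmation.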